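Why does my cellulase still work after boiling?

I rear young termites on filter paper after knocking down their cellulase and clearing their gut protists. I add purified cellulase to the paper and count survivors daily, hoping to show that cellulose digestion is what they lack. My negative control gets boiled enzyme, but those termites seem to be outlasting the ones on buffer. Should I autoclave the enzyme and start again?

Assay the boiled stock first, because it may be completely inactive. Boiling leaves protein edible, and animals that get little from their food can benefit from a tiny accessible dose. Autoclaving would not remove that benefit.

Run buffer, active cellulase, boiled cellulase and an equal mass of serum albumin, all applied identically. Add a glucose group to see whether the digestion product helps, and confirm that the active enzyme functions in the gut.

Plan for both protein controls to fall about halfway between buffer and active enzyme. Halving a survival gap roughly quadruples the animals needed, and shared housing raises that further, so use many independent dishes.

Fit a Cox model with a random effect for dish. Active against boiled measures catalysis, while albumin against buffer measures the benefit of protein. If boiled enzyme clearly outperforms albumin, then investigate leftover activity or contaminants.

This explanation rests on limited evidence from leaf beetles, with nutrition inferred indirectly. Your albumin group will show whether protein also helps termites.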